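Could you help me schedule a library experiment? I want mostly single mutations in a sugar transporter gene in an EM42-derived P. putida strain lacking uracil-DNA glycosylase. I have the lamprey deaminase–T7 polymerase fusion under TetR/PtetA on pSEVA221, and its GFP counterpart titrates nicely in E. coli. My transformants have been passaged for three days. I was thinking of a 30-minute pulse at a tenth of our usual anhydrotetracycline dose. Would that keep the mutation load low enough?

Mutations arise whenever the fusion deaminates target cytosines and the resulting uracils escape repair. A pulse limits them only if the fusion is otherwise off. In your strain, expect this cassette to be almost fully on already, with about 1-fold induction despite the low-copy backbone. Your passaged cells may be heavily mutated.

1. Test your GFP counterpart first, since the evidence is sparse and other labs have working Tet switches, some also called TetR/PtetA. Run cytometry in both hosts at zero, one and two hours with zero and full inducer, including empty vector.
2. Calculate (induced − empty)/(uninduced − empty) from medians. If bright peaks overlap and the ratio is near one, abandon the pulse or change the regulator.
3. Restart from cells that have never carried the mutator, and count exposure from plasmid entry.
4. Lower the load by using intact glycosylase or the rat deaminase. Expect roughly one mutation per clone selected for loss of function, versus dozens with your current combination.
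5. Sequence unselected clones before scaling up, because those figures are not library averages.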